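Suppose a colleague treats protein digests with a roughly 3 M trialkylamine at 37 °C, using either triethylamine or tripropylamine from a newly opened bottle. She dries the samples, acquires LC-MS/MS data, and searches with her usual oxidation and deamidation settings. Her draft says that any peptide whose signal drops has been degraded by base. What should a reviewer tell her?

Her well-matched identifications stand, but her explanation is premature. Trace aldehydes in these amines, new bottles included, add 26.016 Da with triethylamine and 40.031 Da with tripropylamine, diverting signal into forms her search misses. She should allow the relevant shift at N-termini and lysines and compare an amine-free base at equal pH.

If adducts are substantial, she should pretreat the amine with n-propylamine for 20 minutes at room temperature, using 12 μmol per 179 μmol triethylamine or 131 μmol tripropylamine in about 40 μL, for 2 nmol peptide. Withhold the degradation claim until her spectra show them gone.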